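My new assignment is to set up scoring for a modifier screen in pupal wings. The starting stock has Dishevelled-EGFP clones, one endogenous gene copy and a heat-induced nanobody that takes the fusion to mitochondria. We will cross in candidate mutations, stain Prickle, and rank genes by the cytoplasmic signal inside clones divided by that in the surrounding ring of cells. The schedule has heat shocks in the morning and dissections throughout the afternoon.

This schedule could rank genotypes by dissection order. Prickle release may fade within an hour, so a late wing would pass for a suppressor. I will stagger 90-minute shocks at 38°C and fix each batch straight away, after establishing recovery with an hourly pilot series.

The denominator worries me just as much. Release can spread distally into untagged cells, so a mutation that increases spread would lower the ratio and also resemble a suppressor. I will sample identical membrane-free circles in consecutive cells on both sides, average within each wing, and divide by the distant baseline. Strength and reach get separate scores.

I should expect a response despite the endogenous copy, since sequestration can act dominantly. Null clones make a poor positive control because their Prickle stays mostly junctional. Whether two copies buffer better is unsettled, so I will test that and match dosage across crosses.

Hits must pass heat-only, uninduced and target-free controls, retain normal total Prickle, E-cadherin and actin, and repeat with protease removal.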